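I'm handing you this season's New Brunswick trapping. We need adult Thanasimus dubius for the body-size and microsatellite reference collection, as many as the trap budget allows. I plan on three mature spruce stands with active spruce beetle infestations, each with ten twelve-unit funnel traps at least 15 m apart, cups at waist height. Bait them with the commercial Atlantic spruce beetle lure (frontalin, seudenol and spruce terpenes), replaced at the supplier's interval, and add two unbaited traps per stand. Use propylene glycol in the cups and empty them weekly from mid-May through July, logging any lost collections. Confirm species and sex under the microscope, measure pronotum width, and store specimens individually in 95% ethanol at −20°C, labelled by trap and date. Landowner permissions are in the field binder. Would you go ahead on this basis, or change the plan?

The lure was designed for a bark beetle, so my first question is whether it will bring in the predator. Thanasimus dubius finds prey by following their pheromones and host tree odours, and frontalin is a strong attractant for it. Although it is often associated with pine, it also hunts spruce beetles in eastern forests. The blend therefore contains a suitable cue, and active infestations should support a local population. I could imagine adding Ips pheromones, but I have no good reason to expect enough extra catch to justify altering a suitable bait.

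Next I consider whether the hardware suits a clerid. These beetles fly to trunk-like silhouettes, which funnel traps provide, but they are agile and can escape from dry cups or damage other captives. Propylene glycol deals with both problems. Spacing of 15 m may allow some overlap between plumes, which would matter more for comparing lures than for gathering specimens. Mid-May through July should cover the main adult activity alongside the prey flight.

Would the specimens serve both purposes? Rain can dilute glycol, but weekly collection followed by cold 95% ethanol should preserve DNA well enough for short microsatellite fragments. The pronotum is rigid, so its width should change little in fluid. Related clerids, particularly Thanasimus undatulus, may arrive too, and the microscope check covers that. Prey DNA is unlikely to interfere with predator-specific markers.

Finally, baited traps sample flying, responsive adults, which may not perfectly represent the sizes or sexes in the population. That is acceptable for a reference collection with recorded sex, trap and date. The unbaited traps will catch little, but six is a modest cost for showing that the bait is working.

I would go ahead as planned. I am fairly confident that the lure, traps and preservation suit this species and these uses, and the main remaining risk is ordinary variation in catch with weather and local abundance.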